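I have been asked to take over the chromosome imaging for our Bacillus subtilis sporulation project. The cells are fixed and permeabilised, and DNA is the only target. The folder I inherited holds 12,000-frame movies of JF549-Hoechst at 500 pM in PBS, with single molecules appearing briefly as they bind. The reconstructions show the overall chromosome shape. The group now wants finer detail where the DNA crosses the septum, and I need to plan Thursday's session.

Finer detail needs more photons per spot, so I should look at the buffer first. PBS seems natural because binding supplies the blinking in PAINT, and thiols push many dyes into dark states. Yet rhodamine–Hoechst probes are brighter in Tris with cysteamine (MEA), while their events last about as long. Avoiding the thiol could be costing me signal for nothing.

I will make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, setting pH 8.0 once the MEA is in. I need no oxygen scavenger.

That advice rests on fixed E. coli, so I must check it in Bacillus. I will record the same cells in both buffers, keeping probe concentration, power and exposure identical and washing three times between them. Before merging consecutive localisations, I will compare photons per frame and nearest-neighbour (NeNA) precision. Shorter events could mean induced blinking, so I will also compare durations and watch for a steady localisation rate.

If those checks pass, I will switch. JF503-Hoechst gains most, so it is worth trying too.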